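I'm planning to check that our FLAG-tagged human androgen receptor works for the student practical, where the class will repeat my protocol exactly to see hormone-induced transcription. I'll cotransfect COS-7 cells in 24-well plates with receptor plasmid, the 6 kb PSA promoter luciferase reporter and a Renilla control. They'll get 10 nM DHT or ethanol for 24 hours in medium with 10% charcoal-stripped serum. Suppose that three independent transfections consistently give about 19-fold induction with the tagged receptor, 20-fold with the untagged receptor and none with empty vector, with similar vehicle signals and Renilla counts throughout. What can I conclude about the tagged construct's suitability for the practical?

Your tagged receptor gives 19-fold induction against 20-fold for the untagged one, consistently across three transfections. That gap is small for a transient reporter assay, and either response would be obvious to a class. What matters is whether something besides the tagged receptor could produce it.

Ethanol can affect cells, but it is in your vehicle control. DHT acting through an endogenous receptor, or directly on the reporter, should also have shown up with empty vector, and it did not. Charcoal stripping removes growth factors as well as steroids and can leave traces of androgen, but such a large induction says that the cells remain responsive and the baseline is low enough.

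The Renilla plasmid has its own promoter, which can respond to hormone or compete for transcription factors. A fall in Renilla could inflate the normalized response, but your counts are similar throughout. Likewise, similar vehicle signals mean that the matching fold changes are not hiding very different absolute outputs.

The FLAG tag adds charged residues that could alter receptor folding or interactions. COS-7 cells also amplify plasmids carrying an SV40 origin, and 10 nM DHT should be near saturation, so abundant receptor and hormone could mask a modest loss of stability or sensitivity. That would matter if you were claiming that the two receptors behave identically at physiological expression or low doses. Your students, however, will use the same cells, dose and timing, so a defect hidden under those conditions should stay hidden for them too. Nor does their experiment depend on detecting the tag with an antibody.

With those results, you can conclude that the tagged construct is suitable for the practical and supports hormone-induced transcription about as well as the untagged receptor under your protocol. I would use it as planned, without further validation. I am very confident in that decision, and although beginners will probably get more scatter than you did, a 19-fold response leaves plenty of room.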